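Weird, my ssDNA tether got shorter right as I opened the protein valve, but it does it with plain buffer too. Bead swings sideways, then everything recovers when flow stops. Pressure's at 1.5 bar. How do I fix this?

This is almost certainly drag from the flow, since plain buffer does it too and it reverses when flow stops. Flow pushes the bead sideways, so the tether's projection along the measurement axis shrinks. If a force clamp is on, it can also mistake drag for tension and move the beads closer together.

Turn the pressure down to about 0.1 to 0.3 bar, and let it settle before opening the valve to avoid a surge. The right value depends on your tubing, so go by the sideways force, aiming for under about 1 pN. A 4 µm bead feels nearly 4 pN at just 100 µm/s.

Better still, measure without flow. In a multichannel cell, flush the protein channel before catching a tether, then close the valves, move the tether well into the protein and record. Mark when the stage stops, because that movement also causes drag. Refresh the channels between tethers, as they slowly mix by diffusion.

To check the fix, hold an untethered bead at your usual position with feedback off and open the valve. Its deflection should fall with pressure. Then run your full sequence on a tether with plain buffer, which should give a flat trace. If you still get a kick, or need high pressure to get any flow, look for a bubble or partial blockage and flush with degassed buffer.

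If you need continuous flow, keep it low and steady, use smaller beads, and take your baseline at the same flow. Calculate extension from both bead coordinates, and subtract the untethered bead's drag before setting the clamp force.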